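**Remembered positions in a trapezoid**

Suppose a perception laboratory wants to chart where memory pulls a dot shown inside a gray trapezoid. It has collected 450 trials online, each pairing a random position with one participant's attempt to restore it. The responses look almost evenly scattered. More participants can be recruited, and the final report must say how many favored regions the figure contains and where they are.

An even scatter is unsurprising, because a single reproduction shifts dots only slightly. Fitting prototypes cannot supply the missing count: the analyst chooses it beforehand, whether by quadrants or by corners. Instead, amplify the bias through repetition and map the resulting density.

1. Launch about 500 chains from uniformly random points.
2. Present each dot for one second. After a one-second blank, collect the response with the trapezoid randomly displaced.
3. Show that response to someone who has not served in the chain. Repeat about 20 times, continuing if successive distributions differ.
4. Smooth the last positions using Gaussians with a width of 0.025 of image size.
5. Retain peaks that persist across half-samples and nearby widths, recording location, strength and elongation.

Expect graded structure toward the sides and vertices, possibly with more than four peaks. Any total belongs to its exposure and smoothing, so publish both. A quarter-second view tends to give a simpler map.

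Finally, test whether nearby errors share a direction beyond chance, since low noise alone can produce clusters.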